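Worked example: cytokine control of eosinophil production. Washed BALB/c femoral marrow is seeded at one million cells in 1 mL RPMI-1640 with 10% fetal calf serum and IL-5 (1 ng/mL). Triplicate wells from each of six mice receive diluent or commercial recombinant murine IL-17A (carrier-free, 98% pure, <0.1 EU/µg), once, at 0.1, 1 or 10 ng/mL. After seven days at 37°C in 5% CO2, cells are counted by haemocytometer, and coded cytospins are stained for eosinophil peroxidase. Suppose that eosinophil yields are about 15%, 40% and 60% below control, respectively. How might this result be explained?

A graded fall in yield suggests an activity in the added protein, and the first question is whether that could be endotoxin, to which marrow cells respond. At the top dose, each well receives 0.01 µg of IL-17A and therefore less than 0.001 EU, roughly 0.1 pg of endotoxin. Substantial effects would generally need concentrations at least a hundred times higher, and the serum shared by all wells probably contributes more than the cytokine does. Contamination is therefore not a credible explanation.

The count relies on peroxidase identifying eosinophils, which deserves a thought in marrow, where neutrophil precursors contain myeloperoxidase. Mouse eosinophils do have the property the usual stain needs: their peroxidase resists cyanide and appears early in granule formation. Immature eosinophils are therefore counted while neutrophils are excluded. Extra neutrophils could lower the eosinophil percentage, but multiplying that percentage by the haemocytometer total gives an absolute yield that is unaffected by such dilution.

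The remaining limit concerns which cell receives the signal. Whole marrow contains stromal cells, macrophages and other myeloid cells that can respond to IL-17A, and seven days is ample time for them to release secondary mediators. An indirect route could account for the whole effect. That would change the mechanism, although the suppression would still be caused by IL-17A.

The result is best explained as real, dose-dependent inhibition of IL-5-driven eosinophil production by IL-17A, reaching about 60% at 10 ng/mL. Reduced precursor proliferation, impaired differentiation or increased death could each produce it, and a single dose could suffice because an early loss of precursors removes all their later progeny. A time course of division and death in identified eosinophil-lineage cells would separate these possibilities, while sorted progenitors cultured with and without accessory cells would show whether the action is direct.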